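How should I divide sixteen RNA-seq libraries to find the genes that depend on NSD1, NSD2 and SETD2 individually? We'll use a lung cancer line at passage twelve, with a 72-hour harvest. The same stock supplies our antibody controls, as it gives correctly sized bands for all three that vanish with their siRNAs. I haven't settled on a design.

Best answer: Comparing an enzyme family in one established line raises the question of whether the whole family is there. Cultured stocks can lose functions silently, and the loss then gets interpreted as an experimental outcome. In HepG2, where NSD1 mRNA is nearly absent, a knockdown will probably offer only noise and off-target changes as its "targets".

For that to happen, an enzyme has to be lacking. Your antibody controls show that all three are present in this very stock and can be depleted.

Use the ordinary equal design, with four biological replicates each of the non-targeting control and the three single knockdowns. Keep total siRNA constant, include every arm in each transfection batch, and compare each with the control.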